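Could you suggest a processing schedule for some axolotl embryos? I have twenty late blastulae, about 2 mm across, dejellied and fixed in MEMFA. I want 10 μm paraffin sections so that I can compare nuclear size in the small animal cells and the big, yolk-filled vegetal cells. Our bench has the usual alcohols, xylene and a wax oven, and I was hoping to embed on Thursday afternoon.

Plan on embedding Friday morning, because I would leave these in xylene overnight. After 24 hours in 70% ethanol, give one hour each in absolute ethanol and absolute isopropanol. Clear in pure xylene for 12–16 hours, then infiltrate with paraffin for one hour at 65°C.

Fear of brittleness usually keeps clearing short, but yolky early Xenopus embryos reportedly cut better after long clearing, possibly because yolk releases alcohol slowly. That evidence is qualitative, and axolotl is an extrapolation, so first section a few spares and check that the vegetal yolk stays put.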